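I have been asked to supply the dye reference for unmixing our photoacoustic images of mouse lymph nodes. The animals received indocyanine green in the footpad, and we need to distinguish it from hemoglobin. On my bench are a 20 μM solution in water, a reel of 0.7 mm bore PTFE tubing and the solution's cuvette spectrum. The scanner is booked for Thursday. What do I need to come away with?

I need a curve that represents dye in lymph, and this tubing may give me dye stuck to plastic. In water, ICG collects on PTFE and seems to aggregate. I would expect a hollow-looking image, more even band heights and a maximum around 800 nm instead of 780, though that figure is poorly established for other conditions. Albumin binding also gives about 800 nm, so the wrong curve could look reassuring.

I will therefore mount four identical tubes under equal lighting: dye, water, copper sulfate and nickel sulfate, with the salts matched to the dye's peak absorbance. Images come first. If only the dye makes a ring, I have wall adsorption.

Next I will take background-subtracted means over entire tubes, including walls, and multiply each by copper's cuvette absorbance divided by copper's signal at that wavelength. If nickel reproduces its own cuvette spectrum, I can trust the calibration.

A shifted curve from a ring stays out of our library. I will try a serum-like medium, accepting it only if the lumen fills and the spectrum matches that same mixture in a cuvette.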